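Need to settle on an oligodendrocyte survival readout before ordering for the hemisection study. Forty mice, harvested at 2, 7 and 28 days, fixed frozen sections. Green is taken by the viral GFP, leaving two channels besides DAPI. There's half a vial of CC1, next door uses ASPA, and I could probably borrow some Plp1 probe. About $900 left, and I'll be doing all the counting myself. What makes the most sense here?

I'd use ASPA with Sox10. ASPA gives easily counted mature cell bodies and avoids CC1's reactive astrocyte labelling, while Plp1 in situ on forty mice would strain your budget.

1. Borrow some rabbit ASPA and pilot it around 1:500 against CC1 on day 2 tissue. If injury weakens ASPA, use CC1 with Sox10 instead.
2. Buy ASPA and goat Sox10, probably most of your $900, and borrow donkey 568 and 647 secondaries.
3. Count double positives blind in fixed white matter regions, using five sections per mouse at matched distances from the cut. QuPath detection on Sox10 nuclei will save you days.

Day 28 counts will include replacement cells, so call that oligodendrocyte number, or give EdU after injury and detect it with ASPA on adjacent sections.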